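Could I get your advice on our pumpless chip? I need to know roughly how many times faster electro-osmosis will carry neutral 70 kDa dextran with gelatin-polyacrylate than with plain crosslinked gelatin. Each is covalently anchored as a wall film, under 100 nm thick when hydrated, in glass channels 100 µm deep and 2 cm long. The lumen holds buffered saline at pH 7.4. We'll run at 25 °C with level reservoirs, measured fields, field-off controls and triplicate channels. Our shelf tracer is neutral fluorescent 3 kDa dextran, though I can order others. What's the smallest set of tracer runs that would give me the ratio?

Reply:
Whether your shelf tracer will do comes down to whether the two dextrans sample different flows. The smaller one may enter a gelatin network that excludes the larger, which could matter if the gel filled the channel (results on that size effect differ between labs). Your two films together occupy under 0.2% of its depth, however. In saline the charge-screening length is about a nanometre, so the flow is generated within and immediately beside the coating. Both sizes spend essentially all their time in the same plug flow beyond it.

Fluorescent dextran is also a dye conjugate, and some labels add enough charge to cause electrophoresis. Yours is specified as neutral, so it should follow the liquid and have little electrostatic attraction to either film. It does diffuse several times faster than 70 kDa dextran, spreading roughly half a millimetre in ten minutes, but that broadens a band without shifting its centre. A 2 cm channel leaves ample room to follow it.

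Saline conducts well, so heating could lower viscosity and increase speed. The bulk liquid carries nearly all the current in both channel types, though, and at matched, modest fields that effect should largely cancel in the ratio. Your level reservoirs and field-off controls already cover pressure-driven drift.

The plain gelatin deserves a thought because its charge depends on manufacture and crosslinking. Acid-processed gelatin can be close to neutral at pH 7.4, while alkali-processed gelatin is negative. Your denominator could therefore be small, but ordering a larger tracer would not improve it. If that velocity cannot be distinguished from drift, report the ratio as a lower bound.

I would do six runs with the 3 kDa dextran you have, using three channels of each coating and their planned field-off readings. Subtract drift from each band-centre velocity, divide by the measured field, and divide the gelatin-polyacrylate mean by the plain gelatin mean. I am confident that this ratio will carry over to neutral 70 kDa dextran at the accuracy you need, with nothing further to order.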